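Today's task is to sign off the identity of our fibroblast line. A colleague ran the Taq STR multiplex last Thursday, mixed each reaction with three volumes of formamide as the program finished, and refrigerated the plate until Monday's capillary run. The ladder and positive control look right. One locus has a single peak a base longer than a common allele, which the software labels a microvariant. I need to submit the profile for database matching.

Could the weekend explain that extra base? It can when untreated product sits with working Taq, which may extend an A-tailed fragment by one more nucleotide, even in the cold, until the original peak disappears.

But these reactions received three volumes of formamide on Thursday, as soon as they finished. That stops the addition over a wait this short. Formamide added only on Monday would have been too late.

I have no storage-related reason to repeat the PCR. I'll keep the microvariant call, finish my normal trace review, and run the database comparison.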